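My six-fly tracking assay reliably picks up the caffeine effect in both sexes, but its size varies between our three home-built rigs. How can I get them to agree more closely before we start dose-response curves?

Start by finding out whether the difference comes from the measurement or the flies, then copy your most repeatable rig. Compare the untreated controls first, because different baselines can turn the same absolute response into quite different percentages.

The likeliest cause, and the cheapest to fix, is calibration. Film a ruler at floor level, verify the actual frame rates, and analyse everything with identical smoothing and movement thresholds in mm/s. Record a few dead flies on each rig too, since tracking jitter adds false distance and hides rest. If reanalysing your old videos brings the rigs together, you're done.

Next comes the environment. Measure temperature inside the arenas after an hour's running, as backlights can add a few degrees, and match it to within about 0.5 °C. Match visible light at fly level, hold humidity around 50 to 60%, and isolate the rigs from fans and bench vibration. Then check arena diameter and assembled ceiling height with callipers. A gap nearer 2 mm than 3 mm can alter walking in both sexes, females more so, so suspect that especially if they disagree more than males. Cut all the arenas and spacers from the same stock, aiming for 3 mm of internal height, since equally tight arenas would agree but could still distort a sex comparison.

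To check your fixes, split one batch of flies and one preparation of caffeine across all three rigs, running vehicle and a mid-range dose at the same time of day. About six groups per treatment per rig over three days is a reasonable start, with the group of six flies as the replicate. Keep the delay after dosing and the settling time fixed, and rotate operators. Decide beforehand what agreement you need, perhaps effects within 20% of each other. If one rig still stands out, swap its arena with another's, then its position in the room, and see what the difference follows.

You don't need perfect agreement to begin. Run every dose and vehicle on every rig, in randomised order, and include rig, day and a rig-by-dose term in the model. If the curves differ only in height, you can still estimate a shared EC50.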